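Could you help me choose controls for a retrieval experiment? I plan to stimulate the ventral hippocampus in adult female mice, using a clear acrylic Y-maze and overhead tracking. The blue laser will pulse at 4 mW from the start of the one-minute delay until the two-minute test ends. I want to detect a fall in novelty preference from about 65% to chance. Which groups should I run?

Your treatment comes with a delivery procedure that continues during measurement, and any matched control will share it. If delivery alone drives the outcome the same way, matching hides the effect you want. In toxicity assays, for instance, even a protein's normal variant can kill stress-prone cells, so dividing the mutant's result by it can suggest that nothing is wrong.

Fluorophore-only mice are your normal variant. You need them, but if the laser erases their preference, you would wrongly decide that stimulation leaves retrieval alone.

That can happen on your schedule. Opsin-free mice keep their preference after sample-phase light, yet can score around 50% with light in the delay and test, probably because they see the flashes. So replace your 65% with a provisional 50–55%. Start with three tethered, opsin-free groups: unlit, lit during sampling, and lit exactly as you intend. Commit opsin mice and matched fluorophore controls only if that third group is clearly above chance, and size the experiment from its mean and spread.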